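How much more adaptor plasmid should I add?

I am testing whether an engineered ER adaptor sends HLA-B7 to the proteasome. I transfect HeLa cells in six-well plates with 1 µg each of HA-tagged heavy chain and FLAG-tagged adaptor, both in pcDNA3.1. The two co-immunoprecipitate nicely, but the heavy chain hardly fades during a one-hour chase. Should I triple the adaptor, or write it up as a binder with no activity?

Best answer: Make less heavy chain before doing either. pcDNA3.1 uses the CMV promoter, which can supply substrate faster than HeLa cells can ubiquitinate and extract it. Extra adaptor cannot replace those host factors.

Reclone HLA-B7 behind the weaker SFFV U3 promoter and leave the adaptor alone. Simply diluting your present plasmid may leave individual cells overloaded. Try 50 to 500 ng per well, topping up with empty vector, and keep the lowest dose you can quantify reliably.

Run an unrelated HA-tagged protein in the same vector, and calculate (B7 with adaptor / B7 without) ÷ (control with adaptor / control without). If this number drops as you reduce B7, the higher dose was hiding degradation. Work where it stops dropping.

Now vary the adaptor, remembering that a large excess can destroy proteins it would normally spare. Repeat the chase, with a known sensitive substrate alongside before you call B7 resistant. Your CMV construct remains useful for pull-downs.

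The promoter evidence is qualitative and narrow, and overload is only the probable explanation, so let your own titration decide.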